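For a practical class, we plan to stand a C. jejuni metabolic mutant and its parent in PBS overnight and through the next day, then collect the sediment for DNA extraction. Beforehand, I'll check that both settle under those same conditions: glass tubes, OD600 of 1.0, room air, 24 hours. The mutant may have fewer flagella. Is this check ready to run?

Best answer: Air is hard on Campylobacter, but you are collecting DNA, so you don't need the cells to survive.

More interesting is that you're comparing a possibly weakened strain under forgiving conditions. An outcome that needs only some of the normal activity can conceal a big loss. That is probably why a partial flagellar defect can go unseen in PBS yet show in Mueller-Hinton broth with 0.002% Tween-20.

But this misleads only someone who infers flagellar health from settling. You want sediment in PBS, and are measuring exactly that. If a poorly flagellated mutant sinks as well as its parent, your answer is still correct.

Go ahead in PBS. Set up triplicate 5 mL suspensions, read the top 1 mL immediately, and leave the rest undisturbed. Read the top 1 mL at 24 hours, and calculate the percentage drop.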